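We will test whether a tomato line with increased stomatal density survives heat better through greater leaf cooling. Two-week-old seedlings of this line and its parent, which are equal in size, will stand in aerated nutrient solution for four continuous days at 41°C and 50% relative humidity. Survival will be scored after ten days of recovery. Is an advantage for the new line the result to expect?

Reviewers may ask about oxygen shortage in warm solution, but the aeration addresses that.

I am more concerned that the proposed benefit consumes water continuously for days. Cooling by evaporation lasts only while delivery keeps pace, and beyond that point the fastest evaporator dries first. Extra stomata could thus overtax the roots and reverse your predicted ranking. You might then declare the line intrinsically heat sensitive when it was short of water.

Hydroponic rice seedlings can die from shoot dehydration under comparable heating, and fare better in near-saturated air despite reduced cooling, probably because they lose less water. Tomato may strike a different balance, so treat reversal as a possibility to test. Add a near-saturated treatment for both genotypes, and measure leaf temperature and relative water content for at least 36 hours. If dehydration dominates, your line should dry faster and survive worse at 50%, and its disadvantage should narrow in humid air.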